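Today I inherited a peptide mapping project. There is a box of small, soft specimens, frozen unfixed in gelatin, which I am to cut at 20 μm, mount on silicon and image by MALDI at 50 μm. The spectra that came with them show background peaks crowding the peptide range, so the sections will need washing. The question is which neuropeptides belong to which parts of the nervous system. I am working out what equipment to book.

Washing means drying, and that is where I could lose the anatomy. Evaporating liquid pulls on pores with a pressure near 2γ/r, with γ the surface tension and r the radius. Even isopropanol gives about 0.4 MPa at 100 nm. That is probably why fragile sections crack under nitrogen, and a slower desiccator leaves the same stress. I need a critical point dryer, which avoids the liquid–gas boundary. I will ask the electron microscopy facility.

1. I will photograph each mounted section, dip it in ice-cold 150 mM ammonium acetate for 10 s, and immediately give it 30 s in pure isopropanol.
2. I will submerge it in about 10 ml of isopropanol inside the dryer. It must stay wet throughout this transfer, or the damage could happen before the run starts.
3. I will admit bone-dry liquid CO₂ slowly for 90 s, then at normal flow for 30 s, and purge for 4 min. Instruments differ, so I will extend the purge if alcohol remains.
4. I will keep the chamber above 1200 psi and 31 °C for 4 min, then bleed slowly to 550 psi and vent, keeping it warm to prevent condensation.
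5. After another photograph, I will sublime α-cyano-4-hydroxycinnamic acid to about 0.2 mg/cm².
6. To draw peptides into the matrix, I will use a humidity chamber with 1 ml of 5% acetic acid at 85 °C for 225 s.

I expect less cracking, though delicate edges may still be lost. The background peaks should disappear, and known neuropeptides should line up with ganglia in nuclear-stained sections.

The method has only qualitative backing in one species. I will therefore first dry neighboring sections all three ways and score cracks, peptide intensity and off-tissue signal. If ordinary drying leaves them intact, I can use it. Any later lipid or metabolite work needs its own validation, since these solvents may extract both.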